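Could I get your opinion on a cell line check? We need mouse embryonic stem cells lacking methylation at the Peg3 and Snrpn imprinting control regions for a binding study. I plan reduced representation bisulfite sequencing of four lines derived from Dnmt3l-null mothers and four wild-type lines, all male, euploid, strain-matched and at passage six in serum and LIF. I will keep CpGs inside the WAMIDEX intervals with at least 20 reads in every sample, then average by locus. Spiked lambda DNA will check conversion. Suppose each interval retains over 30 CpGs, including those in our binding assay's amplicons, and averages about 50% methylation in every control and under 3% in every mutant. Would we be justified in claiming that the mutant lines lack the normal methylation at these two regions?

Your controls are doing a good deal of work here. Both regions normally carry methylation on the maternal copy alone, so 50% is what an intact imprint should give. Imprints can erode in cultured stem cells, but four wild-type lines holding that value at the same passage, in the same medium, make culture a poor explanation for the difference. Using male lines also avoids the widespread hypomethylation seen in cells with two active X chromosomes.

Could the chemistry produce a false absence? Incomplete conversion leaves unmethylated cytosines looking methylated, so it would push your mutant values up, and the lambda DNA will tell you by how much. Unwanted conversion of methylated cytosines pushes the other way, but ordinarily affects only a few percent of them. To turn 50% into 3%, it would have to affect about 94%, in every mutant and no control. Amplification bias against methylated molecules would have to be just as selective, although the sequences are the same in these matched strains.

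Sampling is no greater worry. Twenty reads give only a rough estimate at one CpG, and neighboring sites on a read are not independent. Still, even twenty molecules drawn from a half-methylated population would all be unmethylated only about once in a million tries. Some reads may be PCR duplicates, but libraries made from very few molecules would give scattered values, whereas yours agree at two loci across four lines per group. The method does see only part of each interval, which would matter if it missed the sites where you measure binding. Your retained CpGs include those amplicons, and an average below 3% leaves room for hardly any normally methylated sites.

The result also fits the biology, since oocytes need DNMT3L to establish these marks and embryos generally cannot restore them. So yes, you could claim with high confidence that these lines lack the normal methylation at both regions. Report the measured percentages and go ahead with the binding study as planned.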